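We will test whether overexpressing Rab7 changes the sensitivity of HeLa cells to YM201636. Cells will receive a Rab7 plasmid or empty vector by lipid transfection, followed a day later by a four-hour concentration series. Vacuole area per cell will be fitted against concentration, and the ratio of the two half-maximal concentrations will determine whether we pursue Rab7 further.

The fits require that the stated concentrations stay dissolved. Informal observation shows that YM201636 can readily come out of solution alongside transfection reagents. Vacuolation will not count as proof of delivery, since even 100 nM mildly affects HeLa cells within our treatment period.

Every well, including vehicle controls, will therefore get at least three washes in complete medium before receiving drug diluted in fresh, reagent-free medium, a preparation that works for these cells. We will examine wells microscopically for precipitate before fitting, and calculate the ratio only from wells free of it.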